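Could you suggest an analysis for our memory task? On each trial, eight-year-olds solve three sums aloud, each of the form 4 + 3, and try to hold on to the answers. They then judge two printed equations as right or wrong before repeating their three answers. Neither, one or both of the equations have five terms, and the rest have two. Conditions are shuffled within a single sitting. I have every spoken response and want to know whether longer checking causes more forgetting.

You can compare recall directly across your three checking conditions.

Extra care is needed when the remembered answers come from sums of different lengths. Children recall answers to multi-step sums less well, and in lists with a fixed mix those answers tend to get the shorter waits, which hides forgetting. All your remembered answers come from sums like 4 + 3. The long equations appear afterward and supply nothing to be recalled, so the answers start on equal terms in every condition.

Count a response as correct if it matches what the child originally said, even if the addition was wrong. Tabulate accuracy by serial position and number of long equations. Then fit a logistic regression with an intercept for each child, position as a category, and the number of long equations. A negative coefficient for that count means that more checking costs more recall. Report it with its confidence interval.

Longer equations add both time and competing numbers, so describe the result as forgetting during further processing. It does not isolate decay.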